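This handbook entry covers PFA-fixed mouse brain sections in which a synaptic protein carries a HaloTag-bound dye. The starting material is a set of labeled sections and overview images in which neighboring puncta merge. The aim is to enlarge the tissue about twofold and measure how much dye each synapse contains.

1. Anchor lightly (0.033 mg/ml acryloyl-X, 1 hour) to tether proteins.
2. Infiltrate for 30 minutes on ice, which delays gelling: PBS, 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each APS and TEMED, 20 µg/ml 4-hydroxy-TEMPO.
3. Polymerize at 37°C for 1 hour.
4. Skip SDS, heat and protease, because softening can release dye-bearing protein.
5. Wash in pure water three times, 1 hour each. Intact tissue in this gel only doubles, and PBS would cost resolution.
6. Check one section's size and integrity first, since labs report mixed results.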